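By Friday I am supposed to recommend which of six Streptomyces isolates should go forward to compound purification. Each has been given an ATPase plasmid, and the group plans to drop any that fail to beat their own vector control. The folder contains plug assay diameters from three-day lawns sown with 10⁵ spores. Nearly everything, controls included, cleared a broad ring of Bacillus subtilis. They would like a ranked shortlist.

Heavy sowing can turn on production without any plasmid, most likely through starvation. These active controls may therefore be hiding real responses, and a ranking could discard our best isolate. Even tenfold differences in individual compounds can sit behind similar rings.

Friday's recommendation will be to drop nothing until I have replated each pair at about 10³ viable spores. I will include 10⁴ and 10⁵ as my own test, because the density effect is lightly documented and inconsistent between labs.

I need 20 mL of R2YE per 9 cm plate, no phosphate supplement, 28 °C, and plugs of comparable coverage at 48, 72 and 96 hours. Wherever growth is steady and the control weak, I will estimate the gain as 10^(Δd/b). Here Δd is the diameter difference and b is the change per tenfold extract dilution, assuming similar active compounds within each pair.

I will rank after checking dry biomass on cellophane and repeating independently. Apparent failures get mycelium and agar extracts compared on one LC-MS. For purification itself, dense plates may still yield more.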